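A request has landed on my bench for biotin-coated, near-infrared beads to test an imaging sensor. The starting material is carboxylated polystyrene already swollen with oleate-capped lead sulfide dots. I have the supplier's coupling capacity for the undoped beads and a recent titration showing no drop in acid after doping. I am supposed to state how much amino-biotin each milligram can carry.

Neither number answers this. Oleate-capped dots crowd the surface and can leave only about a third of the couplable carboxyls while titration holds or climbs. I lack evidence for lead sulfide specifically, so I will measure doped and undoped beads together. I will couple saturating N-APPA using EDC/sulfo-NHS, wash, cleave with 4 mM TCEP for 45 minutes, and read the pooled, bead-free supernatants at 343 nm. My ceiling in nmol/mg is 10⁶AV/(8,000lm), using blank-corrected absorbance A, volume V in mL, path l in cm and bead mass m in mg.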